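**Isolating larval zebrafish brains in bulk**

Zebrafish larvae fixed in trichloroacetic acid (TCA) and digested with collagenase can fall apart on gentle swirling, releasing intact brains, although the yield is not established. For whole-mount immunostaining at three days post fertilization or older, this offers a way around dissecting every brain by hand, which becomes tedious in large batches.

Four-day brains isolated this way stain for GFP and acetylated tubulin well enough to show cell bodies and detailed axonal projections. Why the larvae break up is unknown. TCA does not cross-link proteins, which may leave connective tissue easier to digest, but collagenase might also work after other fixatives.

Live imaging and explant culture still require living tissue, and hand dissection remains sensible for a few specimens. TCA may preserve some antigens poorly and blur bright-field morphology. If you need native fluorescence or bright-field detail, try dissection with paraformaldehyde fixation first.

Here is one way to isolate and stain the brains.

1. Fix anesthetized larvae in 2% TCA in PBST (phosphate-buffered saline, PBS, with 1% Triton X-100) for several hours at room temperature or overnight at 4°C.
2. Wash several times in PBST, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes.
3. Stop digestion with several PBST washes as soon as the larvae start breaking up, or at 20 minutes.
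4. Swirl gently in a dish of PBST and collect the brains, which often remain attached to the spinal cord.
5. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin.
6. Incubate with anti-GFP and anti-acetylated tubulin at 1:1,000 overnight at 4°C. Wash, then apply secondaries at 1:500 overnight at 4°C. These antibodies work in four-day brains without methanol or proteinase K treatment.
7. Mount in PBS in a well cut from layered electrical tape, with the depth set so that sliding the coverslip rolls the brain into position.

Before committing a batch, especially with other antibodies, ages or species, run about ten spare larvae through the protocol. Count the intact brains and stain them alongside a few hand-dissected siblings in your usual fixative. Try shorter digestion if brains fragment and longer digestion if they stay trapped, and keep dissecting if only that preserves your signal or structures. Once recovery, anatomy and staining meet your needs, fix the whole batch in TCA, digest with collagenase and swirl the brains free.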